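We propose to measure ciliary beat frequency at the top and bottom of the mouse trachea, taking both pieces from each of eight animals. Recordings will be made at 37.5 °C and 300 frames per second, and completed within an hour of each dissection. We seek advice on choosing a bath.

Review: Variation between mice is dealt with by taking both pieces from each. The remaining issue is reliance on excised tissue keeping its original rate, since a preparation that changes in storage can create false differences. Over long sessions, trachea does change. In NaCl and KCl alone it slows. Adding 10 mM glucose sustains frequency for twelve hours without added calcium, magnesium or buffer, but with an unexplained rise of roughly a third.

Those shifts take hours, however. The two salts preserve normal function for two hours, and you finish in one. An ordinary salt bath will do. Dissolve 8.77 g NaCl and 0.309 g KCl per litre (150 and 4.15 mM), dissect and record in it, and compare the pieces directly.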